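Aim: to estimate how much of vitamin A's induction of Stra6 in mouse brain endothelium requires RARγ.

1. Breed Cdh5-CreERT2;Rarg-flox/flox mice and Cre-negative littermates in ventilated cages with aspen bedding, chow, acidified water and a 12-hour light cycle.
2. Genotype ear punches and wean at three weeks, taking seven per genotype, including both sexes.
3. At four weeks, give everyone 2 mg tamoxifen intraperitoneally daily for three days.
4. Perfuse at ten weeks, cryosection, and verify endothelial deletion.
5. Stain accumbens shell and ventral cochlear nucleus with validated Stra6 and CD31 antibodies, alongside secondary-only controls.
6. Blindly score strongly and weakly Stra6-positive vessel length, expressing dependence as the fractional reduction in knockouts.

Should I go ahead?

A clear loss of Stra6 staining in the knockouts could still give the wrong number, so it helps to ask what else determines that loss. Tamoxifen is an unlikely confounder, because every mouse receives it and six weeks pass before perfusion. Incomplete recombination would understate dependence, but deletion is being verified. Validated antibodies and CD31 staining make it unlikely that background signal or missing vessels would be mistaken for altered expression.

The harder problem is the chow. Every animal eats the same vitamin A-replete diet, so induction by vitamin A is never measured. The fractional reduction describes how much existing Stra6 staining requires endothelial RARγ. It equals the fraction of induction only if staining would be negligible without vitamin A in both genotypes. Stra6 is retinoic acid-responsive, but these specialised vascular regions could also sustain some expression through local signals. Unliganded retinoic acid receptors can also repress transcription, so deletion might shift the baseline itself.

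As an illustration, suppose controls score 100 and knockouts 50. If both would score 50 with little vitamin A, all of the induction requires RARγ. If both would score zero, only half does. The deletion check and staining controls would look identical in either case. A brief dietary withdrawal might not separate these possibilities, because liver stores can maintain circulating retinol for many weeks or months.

One assumption remains untested: that knockout staining reflects what happened after deletion. Milk and chow induce Stra6 while RARγ is still present, and general principles cannot say how long that lasts. The little experimental evidence available on these vessels indicates that established expression lingers for many weeks after the receptor is removed. It would be counted as RARγ-independent, making dependence look too small.

The receptor should therefore go before the vitamin arrives. Rear the litters vitamin A-free from embryonic day 14, monitoring growth, and give tamoxifen at four weeks. Restore vitamin A at 14,000 IU/kg at five weeks and perfuse a week later. Keep additional mice of each genotype depleted throughout, which checks the depletion and supplies both baselines. Dependence is then one minus the ratio of the knockout increase to the control increase.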